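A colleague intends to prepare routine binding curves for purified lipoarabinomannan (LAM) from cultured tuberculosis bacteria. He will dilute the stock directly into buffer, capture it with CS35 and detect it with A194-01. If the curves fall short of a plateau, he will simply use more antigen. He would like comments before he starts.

Adding antigen would work, but he would use about 8 to 10 times what deacylated LAM needs to saturate this sandwich. He should first treat the LAM with 0.25 N NaOH, for which two hours at 37 °C is a sensible opening trial, and then neutralize and desalt. A mock-treated sample at equal recovered carbohydrate provides the comparison. That check belongs on capture plates, because directly coated LAM loses much of its CS35 signal after treatment. I recommend keeping his sandwich and adding the deacylation step.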